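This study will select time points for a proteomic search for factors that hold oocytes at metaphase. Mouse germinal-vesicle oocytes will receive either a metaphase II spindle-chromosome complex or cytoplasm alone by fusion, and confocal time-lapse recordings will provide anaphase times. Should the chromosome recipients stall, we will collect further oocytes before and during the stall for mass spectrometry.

Sample collection will depend on an unfilmed comparison. Most such recipients fail to enter anaphase during confocal recording, but the block disappears without imaging. Recorded shams cannot correct for this unless both groups are equally sensitive.

In every batch, we will keep reporter-injected recipients and shams in the incubator, score polar bodies when their recorded siblings are scored, and confirm segregation on chromosome spreads. A stall confined to recordings will be reported as a failure under live imaging. Proteomics will proceed only if unfilmed recipients divide less often than unfilmed shams.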